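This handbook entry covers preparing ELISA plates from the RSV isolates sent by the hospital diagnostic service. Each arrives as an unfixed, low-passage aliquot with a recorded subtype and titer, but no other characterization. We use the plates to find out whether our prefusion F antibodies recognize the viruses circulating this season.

1. Hold virions at 20 °C, because many isolates are less stable at 4 °C. One refrigerated day can erase much of the prefusion signal.
2. Start with a one-to-two-hour coat in PBS at 20 °C, then block and assay immediately, because prefusion F also decays at this temperature.
3. Include AM22 for prefusion F alongside palivizumab for total F, because total F stays normal despite damage.
4. Refrigerate only after confirming that the isolate retains prefusion signal for the full duration, because isolates differ and these coating conditions are unvalidated.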